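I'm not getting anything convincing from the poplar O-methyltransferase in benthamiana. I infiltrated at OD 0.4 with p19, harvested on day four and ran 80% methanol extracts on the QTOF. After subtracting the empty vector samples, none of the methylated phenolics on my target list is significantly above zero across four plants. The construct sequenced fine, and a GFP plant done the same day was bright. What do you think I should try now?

I'd repeat it with substrate feeding, because my best bet is that the leaf lacks the right acceptor. The bright GFP suggests your infiltration conditions are fine.

1. To test substrate supply, infiltrate candidate phenolics at 0.2 to 1 mM in up to 1% DMSO on day three and harvest 24 hours later. Feed empty vector patches on the same leaves too.

2. The product may be conjugated, as benthamiana readily glycosylates phenolics. Search your existing files today for each target plus hexose (162.053) or malonylhexose (248.053), and compare the groups untargeted, without subtraction. Then treat some dried extract with beta-glucosidase in buffer.

3. Your method may miss the product. Methylating the only free hydroxyl can abolish the negative mode signal, and small methyl ethers are often volatile. Spike a product standard into leaf before extraction, try positive mode and use GC-MS for volatile targets.

4. The protein may not accumulate, which GFP in another plant cannot tell you. Blot a tagged version if feeding gives nothing.

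If those leave it unresolved, purify the enzyme from E. coli and assay a substrate panel with about 0.5 mM SAM at pH 7.5. Include a known COMT with caffeic acid, so that a negative result means something.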